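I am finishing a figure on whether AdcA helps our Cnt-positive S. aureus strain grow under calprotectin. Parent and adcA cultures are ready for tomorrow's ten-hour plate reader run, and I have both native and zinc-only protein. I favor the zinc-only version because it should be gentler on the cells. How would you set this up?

Base the figure on native protein. The zinc-only version can actually be harder on your mutant, because the manganese and iron it leaves unbound seem to impede zinc uptake through Cnt. That can create a need for AdcA that is absent under native calprotectin.

Run a dose series with background metals fixed and no excess manganese. Using blanked readings, compute R as treated over untreated OD, then report 1 − R(mutant)/R(parent) per dose. Evidence for this effect is limited, so if you can, check the variant alongside, presenting it as a different metal condition.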